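A second stain on a flagged blood culture is meant to catch organisms that the Gram stain missed. Yeasts can escape both, possibly because sparse or clumped cells never reach the slide. When successive screens share a requirement, the cases that slip through are a biased set, and one group is consistently undercounted.

Exercise.

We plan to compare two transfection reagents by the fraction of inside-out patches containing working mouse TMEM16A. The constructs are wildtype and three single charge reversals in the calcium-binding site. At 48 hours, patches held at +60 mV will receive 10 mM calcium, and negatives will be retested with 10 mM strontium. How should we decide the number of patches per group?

Solution. The retest depends on the same sort of interaction as the initial screen. Errors arising there recur in every replicate, so a larger sample only makes them look more certain.

The two ions correspond to the stains, and severely impaired mutants to the yeasts. Here, however, the channels can be in the sample and still go unseen, probably because both ions need the oxygen ligands that were altered. Successful transfections of the most impaired mutants could be scored as failures, hiding a difference between reagents for those constructs.

Settle the activator before the sample size. It should be the one that the mutations impair least, however feeble on wildtype, because potency does not carry over. Cadmium is about three orders of magnitude weaker than calcium on wildtype, yet opens mutants that both planned ions miss, with no cysteine required. Pilot 10 µM to 10 mM CdCl₂, without chelators, on wildtype and the mutants, checking washout and untransfected patches. Then calculate patch numbers from the fraction responding to 10 mM cadmium, and finish every recording with that solution.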